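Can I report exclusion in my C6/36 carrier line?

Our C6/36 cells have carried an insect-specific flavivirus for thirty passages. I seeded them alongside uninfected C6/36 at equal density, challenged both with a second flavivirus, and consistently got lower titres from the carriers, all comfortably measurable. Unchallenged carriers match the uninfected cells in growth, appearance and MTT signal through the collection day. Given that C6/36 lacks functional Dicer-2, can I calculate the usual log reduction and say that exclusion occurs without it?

A low challenge titre can reflect either exclusion or cells too sick to make virus. The second possibility matters particularly during acute infection of RNAi-deficient cells, when a usually benign virus may cause severe injury after the plates have been evenly seeded.

Your carriers, however, grow normally and match the uninfected cells in appearance and MTT through collection. That answers the concern, so go ahead.

For each independent experiment, calculate log10(titre from challenged control cells / titre from challenged carriers). Give the mean and confidence interval. Next to it, show the viability you already have, expressed as 100 × carrier MTT signal / uninfected MTT signal.

You can then write that these persistently infected cells restrict the challenger in the absence of functional Dicer-2. Healthy Dicer-2-deficient carriers can retain exclusion, so that is a reasonable reading. Keep the claim to your cultures and virus pair. Whether RNAi adds further suppression in competent cells is a separate question, which you need not settle to report this result.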